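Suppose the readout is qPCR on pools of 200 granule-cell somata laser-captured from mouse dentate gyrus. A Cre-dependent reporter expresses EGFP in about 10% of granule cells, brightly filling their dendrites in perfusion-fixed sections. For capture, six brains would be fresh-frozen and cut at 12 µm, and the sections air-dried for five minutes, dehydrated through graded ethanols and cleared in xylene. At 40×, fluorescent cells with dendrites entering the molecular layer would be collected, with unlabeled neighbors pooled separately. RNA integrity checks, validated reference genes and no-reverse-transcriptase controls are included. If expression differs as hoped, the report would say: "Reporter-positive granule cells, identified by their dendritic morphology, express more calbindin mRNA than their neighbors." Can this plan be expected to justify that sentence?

The qPCR side looks well covered, and fresh freezing, ethanol and xylene are a sensible way to preserve RNA. Two hundred somata should be enough for a transcript as abundant as calbindin, and six brains give you six paired comparisons. Some neighboring material will come along in such a packed layer, but that should mostly shrink a difference.

Now, the sentence also depends on what you can see while capturing. Those bright dendrites were seen after perfusion fixation, which crosslinks EGFP in place before anything is cut. A reporter that fills dendrites is presumably soluble, and here nothing holds it. Freezing and sectioning break membranes, so it can diffuse as soon as the section thaws onto the slide. Then aqueous ethanol can wash it out, and dehydration can quench what remains.

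Could you get by on a faint signal? Perhaps for some somata, but thin dendrites should be the first thing to disappear, and at 12 µm many already leave the section. With only one cell in ten labeled, a smeared glow won't tell you which of several touching cells it came from. Nor can you fall back on shape, because the unlabeled granule cells also send dendrites into the molecular layer. So both the sorting and the claimed morphological identification are at risk, and every RNA control could still pass.

I wouldn't expect this plan to justify that sentence. I'd anchor the EGFP before freezing, with a brief paraformaldehyde perfusion and cryoprotection, and use an RNA extraction made for fixed tissue with short amplicons. Take one spare reporter brain through that whole route, and commit the six only once you can trace dendrites on the capture microscope and amplify from 200 somata.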